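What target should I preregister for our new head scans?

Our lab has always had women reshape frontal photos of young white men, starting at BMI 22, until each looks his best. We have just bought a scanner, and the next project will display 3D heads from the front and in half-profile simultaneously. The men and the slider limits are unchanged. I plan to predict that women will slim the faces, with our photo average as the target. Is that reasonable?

Preferred facial weight depends strongly on display format, much more than on who rates or whose faces built the transform. Predict your photo average plus about 1.4 BMI units, or better, borrow a mean from comparable two-view 3D data, even with different raters. Slimming from 22 may disappear altogether.

That offset rests on few faces from one laboratory, so check it. Have the same women adjust both formats in randomized blocks, average their 3D-minus-photo differences, and test each format against 22 before pooling anything.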